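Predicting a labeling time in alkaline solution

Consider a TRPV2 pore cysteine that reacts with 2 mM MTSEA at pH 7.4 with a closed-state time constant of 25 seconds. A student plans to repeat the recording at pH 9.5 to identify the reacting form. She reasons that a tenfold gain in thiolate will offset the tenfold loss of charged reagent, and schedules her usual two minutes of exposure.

Those factors cancel only if the chemical step controls the rate. At millimolar concentrations, reagent may instead bind and wait for the protein to uncover the cysteine. Extra thiolate then achieves little, and τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. A reasonable provisional allowance is twofold slowing, so she should schedule 200 to 250 seconds and continue if inhibition is still developing.

Because both that allowance and the mechanism have limited support, she must measure the concentration dependence. She should apply 2 and 0.1 mM at each pH, with an intracellular cysteine scavenger, alternating control sweeps and readings after washout. The measured pH gives the charged fraction through 1/(1 + 10^(pH − 8.5)).

She can then plot τ against 1/C for the charged and neutral forms in turn. The likely reactant orders all conditions along one upward line, whose freely fitted intercept is τmin and whose slope is τmin × K. An intercept near zero restores bimolecular scaling. Failure of both plots calls for checking ionization, hydrolysis and gating.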